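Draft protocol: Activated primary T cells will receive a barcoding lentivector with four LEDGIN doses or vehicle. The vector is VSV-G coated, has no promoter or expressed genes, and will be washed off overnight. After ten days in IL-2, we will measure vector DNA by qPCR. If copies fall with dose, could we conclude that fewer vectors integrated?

Comments: Cells multiply before counting, so any cargo that slows them could become rarer. With HIV reporters, expressing cells appear to be outgrown while drug-silenced proviruses persist, which can flatten or reverse a late integration curve.

That requires an expression cost for the drug to relieve. This vector expresses nothing at any dose, so silencing gives no advantage. Ten days of division will dilute unintegrated DNA, and a fall would support reduced integration. Keep the planned harvest.

1. Collect all cultures on day 10.
2. Normalize vector copies to a single-copy gene.
3. Divide by the vehicle value and fit the dose-response.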